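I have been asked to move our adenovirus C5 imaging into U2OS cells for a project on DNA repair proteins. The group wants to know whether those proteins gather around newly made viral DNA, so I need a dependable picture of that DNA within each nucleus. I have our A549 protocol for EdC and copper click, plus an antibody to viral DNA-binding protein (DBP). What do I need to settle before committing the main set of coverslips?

My first concern is whether the label will transfer. EdC works in A549, but in HEK293 and HER911 it produces no useful image of adenovirus C5 DNA although replication is under way. For those two I would immediately choose 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). I don't know whether U2OS shares the failure, so I need a small pilot.

I'll prepare infected U2OS coverslips and pulse them for 4 hours during viral replication, some with 2.5 µM EdC and others with 50 µM VdU. Each stain gets its own no-analog control to show me its background. I'll also pulse infected A549 cells with EdC, since otherwise I couldn't tell a cell-line problem from a bad batch of click reagents.

After the pulse I'll fix, permeabilize, and immunostain DBP, which lets me find the compartments whichever analog works. The EdC samples and their controls then get copper click with a fluorescent azide. The VdU samples and their controls get newly made 50 µM AO-6MT in PBS, at 37°C for 4 hours.

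I must order the intercalating dye itself. XFD488-6MT and 5-TAMRA-6MT fail as replacements, and using either could make me reject VdU wrongly. Acridine orange also overlaps with GFP, so I'll hold off on choosing GFP tags for the repair proteins.

The pilot will tell me whether there is a labeling problem, though not what causes it. If EdC stands well above background in the DBP compartments, I'll keep our current protocol. If neither analog shows up, I'll check the infection, timing, and staining and run it again. If only VdU marks the U2OS compartments while the A549 control stains properly, I'll do the project with VdU and AO-6MT.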